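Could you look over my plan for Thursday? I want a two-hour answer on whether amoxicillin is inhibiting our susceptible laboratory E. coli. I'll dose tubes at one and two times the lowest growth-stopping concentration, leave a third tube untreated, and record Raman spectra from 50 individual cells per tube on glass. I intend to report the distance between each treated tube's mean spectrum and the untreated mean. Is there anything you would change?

Plot individual cells before taking any mean. Background-correct, normalise, subtract the untreated mean, and view each dose with its controls on the first two principal components. In a susceptible laboratory E. coli strain, amoxicillin moves spectra in opposite directions and leaves about half unchanged near the inhibitory threshold, so means understate the response.

If you see two tails, try a radial-kernel support vector machine trained on untreated and inhibited cells, then let eleven new cells vote. Voting has no proven advantage over averaging, so test both on days excluded from training and keep the more accurate.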